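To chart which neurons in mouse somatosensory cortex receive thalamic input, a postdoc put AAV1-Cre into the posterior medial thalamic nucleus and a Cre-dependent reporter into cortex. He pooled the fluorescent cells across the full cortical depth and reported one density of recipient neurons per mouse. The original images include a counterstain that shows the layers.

Pooling discarded his best evidence. Cortex projects back to this nucleus, and AAV1 can label those cells retrogradely, but the layers can help separate the routes.

He should trace thalamic terminals and, in other mice, inject FluoroGold at the same thalamic site. Next he should choose two layers where those patterns disagree, sample equal areas within the reporter's spread, and calculate each mouse's fraction of counted cells in the terminal-rich layer. A constitutive reporter with the same capsid should label both layers.

A strong departure from FluoroGold toward the terminal pattern supports calling the cells putative recipients. Agreement with FluoroGold points to backward transport. Indistinguishable reference patterns would leave the question open.

Projection strength cannot substitute for this comparison. AAV1-Flpo in the rat external globus pallidus at 7 × 10^12 vg/mL, with a Flp-dependent striatal reporter, seems to mark mostly recipients despite a far heavier reverse pathway. Reports vary across labs, however, and retrograde labeling could be substantial in cortex, so he must check before quoting densities.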